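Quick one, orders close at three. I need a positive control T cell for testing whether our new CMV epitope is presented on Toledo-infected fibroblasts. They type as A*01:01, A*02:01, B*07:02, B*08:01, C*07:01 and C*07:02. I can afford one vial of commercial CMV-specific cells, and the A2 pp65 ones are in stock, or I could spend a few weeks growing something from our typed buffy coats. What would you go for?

I'd skip the vial and grow HLA-C*07:02-restricted IE1 cells. Toledo downregulates A2 and probably supplies less pp65 than AD169, so the pp65 cells could be negative on well-infected targets at 48 hours, even after IFN-gamma pretreatment, whereas C*07:02 largely escapes CMV's evasion proteins.

1. Order the C*07:02 IE1 peptide (residues 309 to 317) today.
2. Screen three or four CMV-seropositive C*07:02 buffy coats by peptide stimulation. Responses are often large, and B*07:02 is a good proxy if you lack HLA-C typing.
3. Stimulate the best responder with 1 µg/mL peptide, add 20 to 50 U/mL IL-2 from day three, and grow for 10 to 14 days.
4. Enrich by multimer or CD137 if needed, and freeze aliquots. Gate on CD3 and CD8 in the assay to exclude NK responses.
5. Validate at 24, 48 and 72 hours after infection, alongside mock and peptide-pulsed targets.

This control shows that your infected cells can be recognised, but an HLA-A or HLA-B epitope could still be suppressed. If yours comes up negative, try IFN-gamma pretreatment or a virus lacking US2 through US11.

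The vial is the better buy only if your new epitope is A2-restricted and you want a same-allele comparison, or you must start next week. In that case, use a high MOI and test at 6 to 24 hours to try to catch incoming pp65, or add the cells at infection. Success with clinical-like strains varies between labs, so check it on Toledo, alongside AD169, before relying on it as a control.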